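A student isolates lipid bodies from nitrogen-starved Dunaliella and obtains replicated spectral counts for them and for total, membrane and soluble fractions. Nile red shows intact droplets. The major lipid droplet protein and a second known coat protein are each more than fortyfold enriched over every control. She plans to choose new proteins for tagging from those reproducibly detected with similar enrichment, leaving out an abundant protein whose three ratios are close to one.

**When would her filter mislead?**

It misleads in crude preparations where even genuine, abundant coat proteins show no enrichment. Abundance alone must then qualify a candidate, and marker ratios should set no cutoff.

**Does that describe her sample?**

It does not. Both known coat proteins are strongly enriched over every control, so her ratios distinguish known residents from background.

**How should she proceed?**

She should divide each protein's normalized droplet abundance by that in each control, choose proteins that behave like the markers, and check the fusions against Nile red. Omitting the unenriched protein is reasonable.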